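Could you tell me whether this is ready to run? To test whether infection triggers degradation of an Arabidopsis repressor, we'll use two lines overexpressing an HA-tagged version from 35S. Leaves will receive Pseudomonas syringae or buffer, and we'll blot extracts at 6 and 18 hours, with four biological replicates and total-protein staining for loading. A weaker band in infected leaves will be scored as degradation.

Your readout infers removal from the amount remaining, which takes the supply to be constant. But a pool shrinks just as surely when less flows in, and one treatment can affect both flows.

The supply here comes from 35S, and its output in infiltrated leaves can go down, stay flat or go up within about a day. Labs disagree, and the mechanism of the decline is unresolved. Reduced synthesis would pass for degradation on your blot, while increased synthesis could cover up real degradation.

Add an expression check in the infected tissue before you start. Split each 6-hour and 18-hour sample between protein and RNA, include an untreated baseline, and run wild type through the same treatments. Using references confirmed to be stable during infection, calculate infected over mock for both the tagged protein and its transcript. If both drop, the blot can't establish degradation. If only protein drops, translation could still be responsible, so follow with a turnover assay. Finally, describe these leaves as overexpressing only if an assay that detects both native and tagged products puts them above infected wild type at that hour, which anti-HA alone can't show.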